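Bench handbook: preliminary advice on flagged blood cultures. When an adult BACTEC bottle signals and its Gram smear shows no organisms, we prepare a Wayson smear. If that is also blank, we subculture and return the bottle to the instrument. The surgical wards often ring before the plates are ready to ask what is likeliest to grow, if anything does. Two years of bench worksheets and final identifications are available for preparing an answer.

Organisms escape staining at such unequal rates that an uncommon group can dominate the misses.

1. Count each group's isolates as Gram-detected (G), Wayson-only (W) or unseen (M). Use worksheets, because reports may reflect rereading.
2. Calculate rescue, W/(W+M), and double misses, M/(G+W+M), per group, because pooled sensitivity conceals the differences.
3. Rank groups by their share of all M, because overall prevalence misleadingly favours staphylococci.
4. Meanwhile, expect yeasts, chiefly Candida albicans, in roughly half of those that grow. This rests on limited evidence, so let our counts replace it.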